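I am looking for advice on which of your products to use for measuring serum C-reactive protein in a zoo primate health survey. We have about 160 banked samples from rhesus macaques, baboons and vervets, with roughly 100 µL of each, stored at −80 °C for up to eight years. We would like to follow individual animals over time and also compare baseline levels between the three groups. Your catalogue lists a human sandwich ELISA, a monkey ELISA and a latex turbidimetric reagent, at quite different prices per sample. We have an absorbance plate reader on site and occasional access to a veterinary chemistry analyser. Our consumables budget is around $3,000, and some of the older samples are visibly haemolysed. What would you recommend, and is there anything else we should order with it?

I'd recommend the monkey ELISA, starting with one kit as a pilot. It suits your reader, needs little serum and should tolerate haemolysis better than turbidimetry. Please ask us for species validation data before ordering, since "monkey" may mean macaques only.

In the pilot, serially dilute two or three samples per species to check that they parallel the standard, and test spike recovery in clear and haemolysed serum. At about 38 samples in duplicate per plate, you'll need five more kits, ideally from one lot. Six must average under about $450 to leave money for extras. Otherwise, run single wells with a fifth duplicated.

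The human ELISA is a reasonable substitute if it is cheaper and passes the same pilot. The latex reagent is better for detecting marked inflammation, but may miss low baselines, and analyser dead volume could consume much of your sample.

Following individuals should work well, with each animal's samples on one plate and species mixed across plates. Comparing species is less secure, because antibodies may recognise each CRP differently even when dilutions are parallel. Without species-specific calibrators, report those differences as provisional.

Also order low-bind tubes, extra diluent and control serum for every plate. Aliquot at the first thaw. CRP is generally stable at −80 °C, but record storage time and haemolysis grade, and check whether excluding the worst samples changes your conclusions.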